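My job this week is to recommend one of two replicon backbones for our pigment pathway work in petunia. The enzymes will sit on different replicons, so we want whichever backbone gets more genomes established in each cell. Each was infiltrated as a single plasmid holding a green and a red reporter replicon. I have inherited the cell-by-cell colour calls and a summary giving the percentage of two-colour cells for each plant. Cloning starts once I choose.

Ranking those percentages could pick the wrong backbone. Fewer two-colour cells might mean fewer founders, or just more lopsided founding, which delivery on one plasmid does not prevent. Treating the colours as even could undercount a backbone about twofold.

I will therefore sort each plant's calls into green alone (G), red alone (R) and both (B). Taking founders as independent and Poisson, green contributes ln(1 + B/R) per cell and red contributes ln(1 + B/G). Their proportions reveal the skew. Their total is what I will rank, bootstrapping whole plants before recommending either backbone.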